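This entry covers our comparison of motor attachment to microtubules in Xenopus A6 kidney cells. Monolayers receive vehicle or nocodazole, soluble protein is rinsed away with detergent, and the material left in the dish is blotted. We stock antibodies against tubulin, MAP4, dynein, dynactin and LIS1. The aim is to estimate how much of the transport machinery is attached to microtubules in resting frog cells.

Do not report vehicle minus nocodazole as the microtubule-bound amount. Nuclei stay in the dish and can collect protein during treatment, so each band changes by its gain on other retained structures minus its loss from microtubules. In human cells, dynein, dynactin, BICD2 and LIS1 can rise as tubulin falls, apparently through recruitment to the nuclear envelope. That fractionation evidence comes from one line, so check the behaviour in frog cells.

1. Titrate nocodazole by tubulin staining, beginning at 6 µM for one hour, because sensitivity varies. A few stable microtubules will persist. Prepare vehicle and taxol (6 µM, 30 minutes) dishes alongside.

2. Remove cytosol for five minutes at 4°C with 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Recover the residue, nuclei included, in 8 M urea.

3. Load matched cell equivalents and check them with a total protein stain. Dynein is unsafe as a reference because the treatment can change its retention.

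4. Verify that tubulin and MAP4 decline. They show whether microtubules were lost, whereas dynein may climb in a perfectly good preparation.

5. Calculate log2(drug/vehicle) across replicates. A negative nocodazole value suggests microtubule association. A positive one suggests relocation, particularly if dynein and its partners agree. Do not insist on enrichment with taxol, which displaces some true binders.

6. Stain vehicle and nocodazole coverslips both before and after extraction, looking first at the nuclear rim. Intact cells show where the protein moves, and extracted cells show which pool reaches the gel.

7. Report net retention together with location. If the rim gains signal, these blots cannot give the microtubule-bound amount. A flat or stronger band also leaves binding possible, since relocation can mask a loss and weak binders wash out.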